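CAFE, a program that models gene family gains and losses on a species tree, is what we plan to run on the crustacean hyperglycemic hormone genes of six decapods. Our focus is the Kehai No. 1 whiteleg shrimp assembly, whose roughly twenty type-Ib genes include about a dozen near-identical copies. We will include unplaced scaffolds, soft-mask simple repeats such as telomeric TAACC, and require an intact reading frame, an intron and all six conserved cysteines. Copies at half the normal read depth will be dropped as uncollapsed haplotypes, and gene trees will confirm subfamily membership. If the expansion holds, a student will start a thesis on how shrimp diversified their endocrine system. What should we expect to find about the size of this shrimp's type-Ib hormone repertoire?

A dozen near-identical copies could be recent duplicates or one locus assembled repeatedly. Uncollapsed alleles split their reads, so our depth filter should remove most of those. Decayed fragments should fail the reading frame and cysteine requirements, and the trees should catch genes from neighbouring subfamilies. The survivors will probably be real, intact type-Ib sequences.

CAFE, however, treats them as host genes gained and lost individually. A gene riding inside a larger multiplying element would raise the count without telling us anything about endocrine diversification. That matters here because the Kehai No. 1 genome contains multiple copies of an endogenous nimavirus, Nimav-1_LVa. This large DNA virus integrates into telomeric TAACC repeats and carries intron-containing genes, as well as a gene of the hyperglycemic hormone family.

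Would our filters remove such a passenger? A gene captured from a crustacean can keep its intron, reading frame and six cysteines, and still group with type Ib. Separate insertions can have normal or elevated depth. Masking TAACC leaves the viral interior untouched, while including unplaced scaffolds admits exactly the sequence where telomeric insertions tend to end up. Recent viral multiplication would also explain why the copies barely differ.

Ordinary tandem duplication remains possible, since penaeids have genuine hormone gene clusters, but the neighbours would distinguish them. Host duplicates should lie among shrimp genes, whereas passengers should repeatedly sit beside the same viral genes. If the dozen are passengers, twenty falls to about eight, and the expansion could disappear.

We should therefore expect a native type-Ib repertoire nearer eight than twenty, with a high risk that the excess is viral cargo. We can be fairly confident of the inflation, though less so of the exact count. Before assigning the thesis, we should compare the flanks of every candidate in all six species with nimavirus sequence, then run CAFE on the host loci, treating copies on scaffolds too short to classify as unresolved.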